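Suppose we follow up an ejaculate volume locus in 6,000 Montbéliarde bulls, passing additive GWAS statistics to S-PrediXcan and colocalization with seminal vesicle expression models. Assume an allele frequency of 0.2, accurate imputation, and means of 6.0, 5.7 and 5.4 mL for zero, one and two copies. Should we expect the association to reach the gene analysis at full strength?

That depends on whether the response has the shape your model assumes, since whatever a line fails to fit is discarded. With recessive reproductive defects, carriers resemble noncarriers, and at your frequency about two thirds of the chi-square would be lost. Such loci call for recessive statistics in both downstream tools.

Your means, though, fall by 0.3 mL with each copy. Heterozygotes sit exactly halfway, so the line captures the whole genotype effect, and recessive coding offers no gain. Expect no loss from the coding, although finding a gene still depends on its regulation in that tissue. Go ahead with the additive statistics.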